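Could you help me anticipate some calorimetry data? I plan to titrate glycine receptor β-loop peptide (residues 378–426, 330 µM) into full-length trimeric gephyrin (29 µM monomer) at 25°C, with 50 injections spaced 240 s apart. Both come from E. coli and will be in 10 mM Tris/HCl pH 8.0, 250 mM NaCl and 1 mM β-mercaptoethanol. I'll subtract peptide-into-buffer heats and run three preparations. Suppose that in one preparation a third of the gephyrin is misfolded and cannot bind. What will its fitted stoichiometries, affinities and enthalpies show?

I'll start with whether the titration reaches saturation. Assuming a 1.4 mL cell and injections of 5–6 µL, I have about 41 nmol of gephyrin and deliver roughly 80–100 nmol of peptide, a little over two per monomer. With a third inactive, only 27 nmol (19 µM) can bind, so the same peptide gives at least a threefold excess. The transition comes earlier and saturation improves.

Could the lower active concentration make the curve too shallow to fit? For an illustrative Kd of 0.2 µM, the ratio of site concentration to Kd falls from about 145 to 95, which is still comfortable. For a weaker site near 10 µM, it falls from about 3 to 2, or less if that site is substoichiometric. That phase would be poorly defined in every preparation and slightly worse in this one. Binding should finish well within 240 s, and the peptide blank handles dilution heat.

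I also wonder about pH, since acidification can change gephyrin's oligomerisation, and Tris contributes ionisation heat if binding exchanges protons. But all three preparations share the same buffer. These effects could matter when extrapolating to cells, but they cancel in this comparison. Misfolded subunits could alter their neighbours' binding within a trimer, but that requires an additional defect beyond the simple loss of sites you describe.

The fit takes stoichiometry from the equivalence point relative to nominal protein, whereas enthalpy comes from heat per mole of peptide bound. Provided the peptide concentration is right and stoichiometry is allowed to float, the missing protein is absorbed by that parameter.

I therefore expect each fitted stoichiometry to be about two-thirds of that in the good preparations, so 1.0 would become 0.67, with both values scaling if two site classes are resolved. Affinities and molar enthalpies should be unchanged within fitting error, while total heat falls by about a third.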